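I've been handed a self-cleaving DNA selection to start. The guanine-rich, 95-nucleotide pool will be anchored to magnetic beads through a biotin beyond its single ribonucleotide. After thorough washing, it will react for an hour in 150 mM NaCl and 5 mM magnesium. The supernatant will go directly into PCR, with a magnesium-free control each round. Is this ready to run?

Guanine-rich DNA in salt makes me ask whether something else could pass for product. Species that migrate alike get counted together, as secreted and full-length amyloid precursor protein do on brain blots. In gel selections, carried-over salt lets uncut strands refold within minutes, run with the product despite urea, and take over.

That confusion requires sorting by mobility, though, and my strands are sorted by whether they leave a bead. A folded, intact strand still has its biotin, so compactness won't carry it into the supernatant. I'll run the plan as written, washing the beads, incubating for an hour and amplifying what comes off, alongside the planned control.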